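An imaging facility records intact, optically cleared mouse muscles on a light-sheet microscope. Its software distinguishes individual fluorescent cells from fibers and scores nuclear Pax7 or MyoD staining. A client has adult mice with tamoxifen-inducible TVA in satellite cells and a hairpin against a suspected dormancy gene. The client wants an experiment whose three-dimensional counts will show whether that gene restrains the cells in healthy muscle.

Suppose a volume contains N satellite cells, a fraction p acquires a label, and a fraction f of those later fuses. Ignoring division and shared fibers, we observe F = Npf labeled fibers and S = Np(1 − f) labeled single cells. Thus F/S = f/(1 − f).

Since p cancels, delivery need only supply enough cells to count. Injury would raise p but also drive f, obscuring the gene's effect. Even RCAS, with its preference for dividing cells, can supply enough through repeated intravenous dosing.

Therefore, allow three days after tamoxifen, administer concentrated hairpin-mCherry RCAS by tail vein on three successive days, and fix three weeks later. Verify at 72 hours that fibers are unlabeled, since F should represent fusion.

Activated cells that have not fused remain in S, so score their markers too. Against a scrambled baseline above 95% Pax7+ and below 5% MyoD+, higher MyoD and F/S imply activation among labeled cells.

The algebra cannot guarantee adequate p, and experience elsewhere is sparse and conflicting. Measure p in pilot volumes.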